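How can a large change leave a measurement almost untouched? The kinase Akt binds only a tiny share of certain protein complexes. Collect all those complexes, and the unaffected majority hides any change in the bound few. Collect only those attached to Akt, and it can be seen. Any total understates an effect restricted to a minority of its contents.

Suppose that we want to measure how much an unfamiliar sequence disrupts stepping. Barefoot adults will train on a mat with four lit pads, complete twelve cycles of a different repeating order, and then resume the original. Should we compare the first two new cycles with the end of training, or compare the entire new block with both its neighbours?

The entire block corresponds to all the complexes, and its first cycles to the bound few. In the usual screen-based task, predictions start shifting within two or three cycles, and take similarly long to shift back. If stepping behaves alike, adapted steps will lower the transfer value while readjustment raises the baseline, making disruption look slight.

Choose the first comparison, and fix its window in advance. No special capture is needed here, since trial order identifies the fractions. Plot median correct step latency per cycle across all three blocks, and score adaptation and recovery apart from the initial cost. An early peak that subsides would support the suspicion. If the transfer curve is flat, prefer the more precise whole-block score.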